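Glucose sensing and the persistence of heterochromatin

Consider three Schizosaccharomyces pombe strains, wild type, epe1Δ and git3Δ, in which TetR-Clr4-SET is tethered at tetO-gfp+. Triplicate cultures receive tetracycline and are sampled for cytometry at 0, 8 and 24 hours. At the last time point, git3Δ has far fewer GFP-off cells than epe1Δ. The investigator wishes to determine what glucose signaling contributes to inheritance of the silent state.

The endpoint difference cannot answer this question, because cells that were never properly silenced resemble cells that forgot. Although Git3 signaling promotes Epe1 translation, git3Δ does not behave like epe1Δ here. Both git3Δ and low glucose weaken silencing before tetracycline while increasing spreading at the mating-type boundary. This rests on limited evidence and should be checked in each strain.

1. Fix an off gate at the 99th percentile of GFP-negative cells.
2. Compare complete zero-hour distributions with silenced wild-type and unsilenced controls.
3. For strains with matching baselines, normally wild type and epe1Δ, compute retention as final off fraction divided by initial off fraction. Plot it against both hours and doublings.
4. For a shifted strain, record an initial silencing defect with inheritance unresolved. The quotient cannot correct for different starting chromatin, and a small denominator makes it erratic.

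Epe1 function can be examined separately using ade6+ just outside the boundary, scored by colony color and RT-qPCR. Greater silencing there demonstrates spreading but not inheritance. Likewise, the defect at tetO-gfp+ does not prove that memory is absent.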